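Fluorescence assays are meant to measure how much two populations of membrane vesicles fuse. I read that replicates can agree, yet the signal changes greatly when the populations swap probes, possibly because dyes transfer without fusion.

Diffusion MRI has a similar difficulty. Axon radii calculated from the signal's directional mean and from its variance can each be repeatable while disagreeing, possibly because glial cells contribute. In both cases, repetition leaves an influential choice untested.

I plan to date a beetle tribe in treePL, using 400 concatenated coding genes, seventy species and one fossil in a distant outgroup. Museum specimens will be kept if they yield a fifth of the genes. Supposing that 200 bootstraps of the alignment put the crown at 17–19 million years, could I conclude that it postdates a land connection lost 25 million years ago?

My untested choice is sequence processing, and whatever error it introduces will recur in every replicate. One alignment and filter amount to one probe arrangement, or one radius formula. The interval would probably be too narrow, and I might dismiss the land route wrongly.

Processing alone can change a treePL age by half or more, with the same reads, fossil and backbone. That evidence comes from one plant family, so for beetles it is a suspicion to check. I'll align in two ways, one codon-aware, filter each at 15%, 50% and 80% of genes per sample, and re-date all six with the fossil fixed. I'll report the spread, and argue against the land route only if every defensible version excludes it.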